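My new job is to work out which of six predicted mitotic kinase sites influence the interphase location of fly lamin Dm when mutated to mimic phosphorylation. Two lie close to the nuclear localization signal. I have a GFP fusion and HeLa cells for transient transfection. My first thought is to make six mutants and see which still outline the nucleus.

An outline would not clear a site. In human cells, the CaaX farnesylation motif keeps one such fly lamin mutant mainly nuclear. Without the motif, it is mostly cytoplasmic, while wild type still gets in. I therefore need everything with CaaX working and disabled, including wild type, since disabling it weakens rims anyway. I should score cytoplasmic signal alongside rim signal and compare each mutant with its matching wild type at similar expression. I will put fourteen constructs into the same HeLa line and drop only sites that match in both backgrounds.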